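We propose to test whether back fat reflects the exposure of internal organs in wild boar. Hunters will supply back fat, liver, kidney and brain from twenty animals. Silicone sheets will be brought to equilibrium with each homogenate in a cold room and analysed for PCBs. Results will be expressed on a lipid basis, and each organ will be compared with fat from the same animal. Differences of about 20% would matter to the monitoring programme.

Lipid entering the silicone brings PCBs with it and could create a difference as large as the one sought. Tissue fattiness is an unsafe predictor: with marine mammal tissue at 4 °C, sheets put on about twice as much weight in kidney as in the fattier brain. We will therefore measure the gain in boar directly.

Each sheet will be microbalanced before exposure and after wiping, brief rinsing and drying. Lipid-based concentration will be K × A / [m(1 + Kf)], with K the congener's lipid/silicone partition coefficient, A the blank-corrected amount, m the original mass and f the fractional gain.

Our working choice is to give every sheet its own f. Before the main campaign, triplicates and blanks for each tissue will put that choice to the test. We would abandon it for organ means if blank sheets varied about as much as exposed replicates. We would stop treating the gain as lipid if blank-subtracted extractable lipid fell clearly short of it. Absent either result, we will compare organs using individual gains.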